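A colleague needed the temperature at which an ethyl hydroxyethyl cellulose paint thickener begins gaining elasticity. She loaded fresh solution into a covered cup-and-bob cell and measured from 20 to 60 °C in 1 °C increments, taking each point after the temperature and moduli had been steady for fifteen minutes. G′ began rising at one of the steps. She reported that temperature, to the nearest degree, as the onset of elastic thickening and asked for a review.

Her reading stands. An onset can appear too low in this kind of cell during rapid, continuous heating, perhaps because the sensor has not caught up with the liquid. That behavior is not seen consistently across labs, so anyone using ramps should check by comparing rates. Here, however, every point was collected after a steady hold, which leaves no heating lag to correct and no reason for a rate series. She also claims only the start of thickening, without calling it gelation. The value can go into the report as written.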